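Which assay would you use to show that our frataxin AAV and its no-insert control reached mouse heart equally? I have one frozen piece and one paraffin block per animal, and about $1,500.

I'd measure vector genomes per diploid genome by ddPCR on the frozen pieces. RNA assays could mislead, because a no-insert vector may make little stable transcript despite equal delivery.

- Extract DNA from 10 to 20 mg of the same ventricular region.
- Duplex a shared promoter or polyA target with a reference such as Tfrc, testing dilutions first to avoid saturation.
- Include uninjected heart, and report the group ratio and confidence interval against a preset margin.

A core facility should manage around 20 animals within budget, but get a quote. Otherwise, qPCR with a linearized plasmid standard is cheaper. Keep the blocks for histology, or for DNA in situ later if you need cellular distribution.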